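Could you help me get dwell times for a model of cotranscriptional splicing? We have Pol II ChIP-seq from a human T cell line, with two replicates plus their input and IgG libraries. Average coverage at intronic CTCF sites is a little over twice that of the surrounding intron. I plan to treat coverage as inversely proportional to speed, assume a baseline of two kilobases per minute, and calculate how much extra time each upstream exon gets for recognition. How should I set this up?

First establish how much of that coverage represents polymerase. Input chromatin can itself peak two- to threefold at these sites, probably through easier fragmentation and recovery. That could account for your whole signal, and your model would convert DNA yield into seconds. A flat IgG track cannot settle this, as it may be too sparse.

1. Check that your inputs come from the same cells and protocol at comparable depth. Treat all libraries alike, removing duplicates within replicates before pooling and counting each read at its midpoint.
2. Give every site an unbound control in its own transcript, at the same distance from the corresponding splice site.
3. Draw four summed profiles: test ChIP (Ct), test input (It), control ChIP (Cc) and control input (Ic). Use broader bins if input counts are low.
4. Plot Ct/It beside Cc/Ic, then take R = (Ct/It)/(Cc/Ic). Library sizes drop out.
5. Run Fisher's exact test on [[Ct, It], [Cc, Ic]] in every bin. Also test the center against two flanks that together match its width.
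6. Permute the site labels, with ChIP and input kept together, until the share of bins below P = 0.01 is stable. Lower your cutoff if that share is clearly above 1%.
7. Make sure transcription start sites remain enriched after dividing by input.

If R is close to one, these data give you no basis for a general CTCF delay, so leave it out of the model. A few individual sites could still pause.

If R is above one, look for a hollow in the input that explains it. Even without one, highly transcribed genes can give nonspecific ChIP signal, so require a coincident sense-strand peak in GRO-seq or similar data from your cells. Only then fit a delay, using the confirmed excess and treating the time as approximate.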